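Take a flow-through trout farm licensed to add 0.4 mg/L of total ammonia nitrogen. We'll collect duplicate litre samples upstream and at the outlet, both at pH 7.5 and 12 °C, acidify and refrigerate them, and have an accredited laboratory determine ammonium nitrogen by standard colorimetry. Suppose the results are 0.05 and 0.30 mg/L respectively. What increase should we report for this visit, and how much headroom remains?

Subtracting upstream from outlet, we get an increase of 0.25 mg/L as nitrogen, which leaves 0.15 mg/L of the licensed 0.4 mg/L.

We might wonder whether a result labelled ammonium nitrogen misses un-ionised ammonia, since the licence covers both forms. To erase our headroom, the missing portion would have to be nearly 40% of the true increase. At pH 7.5 and 12 °C, however, the pKa is about 9.7, so only roughly 0.7% is un-ionised, equivalent to about 0.002 mg/L of the increase. We do not lose even that amount: acidification converts it to ammonium and retains it in the bottle, and standard colorimetry measures both forms together at the pH set by its reagents. The laboratory's figures are therefore already total ammonia nitrogen and need no correction.

The simple subtraction holds. For this visit we report an increase of 0.25 mg/L of total ammonia nitrogen, or 62.5% of the allowance, with the farm within its licence and 0.15 mg/L of headroom remaining.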